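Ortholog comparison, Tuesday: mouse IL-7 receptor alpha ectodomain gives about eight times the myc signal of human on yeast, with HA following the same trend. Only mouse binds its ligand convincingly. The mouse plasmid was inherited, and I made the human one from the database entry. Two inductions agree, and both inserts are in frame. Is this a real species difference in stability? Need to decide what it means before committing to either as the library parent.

I can't call this a species difference yet. My first suspicion is that the constructs aren't equivalent: the inherited mouse could carry stabilizing mutations or better boundaries, and being in frame excludes neither.

I'll sequence both whole plasmids and compare with the references, including linkers and orientation. The human insert should lie within roughly residues 21 to 239, without its signal peptide or transmembrane helix. A retained signal peptide or short hydrophobic stretch beyond the fold can lower both tags and binding, probably through intracellular retention. Whether that applies here needs testing, so I'll compare any suspect end with a trimmed version.

If the constructs differ, I'll build matched wild-type versions, induce at 20 °C and titrate validated IL-7 to about 1 µM, normalizing binding to myc. A persistent gap would mean better expression in yeast, while stability needs a thermal challenge.

Mouse is the parent if either species will do. If I need human and it stays poor with sound boundaries, I'll evolve its display, selecting on ligand binding too.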